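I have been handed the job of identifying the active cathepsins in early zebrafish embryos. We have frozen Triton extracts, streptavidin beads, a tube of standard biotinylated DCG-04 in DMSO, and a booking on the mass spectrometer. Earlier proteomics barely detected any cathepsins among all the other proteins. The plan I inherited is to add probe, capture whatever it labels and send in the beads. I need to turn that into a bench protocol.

My first question is what else will end up on those beads. Anything the probe attaches to covalently will survive my washes, and with cathepsins this scarce, stray labelling could account for most of the catch. A competitor control would flag those proteins, but their peptides would still crowd the run.

That makes me look at the probe itself. The standard compound is an ethyl ester, which is useful for crossing membranes. I have no membranes to cross, and I cannot count on extract esterases to remove the ester. The free acid can be more selective, probably because its carboxylate guides binding as it does in E-64. Diluting the stock in DMSO will not produce it, so hydrolysis is the step I must add.

1. Just before labelling, I will combine 5 µl of 1 mM probe, 40 µl water and 5 µl of 100 mM NaOH. This gives 100 µM probe in 10 mM NaOH and 10% DMSO.
2. I will allow one hour at room temperature and then use it, because prolonged base can damage the epoxide.
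3. Meanwhile, I will bring the extract to 50 mM sodium acetate, pH 5.5, with 2 mM DTT, and give half of it 10 µM E-64 for 30 minutes.
4. I will add 10 µl of probe per millilitre and label for an hour. The buffer will absorb the 0.1 mM NaOH carried over.
5. I will remove unbound probe, capture on streptavidin, wash and submit both samples, accepting only proteins that E-64 depletes.

Support for the improvement is only qualitative, and fish enzymes might prefer a different form. Before committing the embryos, I will blot equal loads labelled with acid or ester, each with and without E-64. I want the competed bands to stay while the others fade. If they vanish, I will check the treated probe by mass spectrometry for the expected loss of 28 Da.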